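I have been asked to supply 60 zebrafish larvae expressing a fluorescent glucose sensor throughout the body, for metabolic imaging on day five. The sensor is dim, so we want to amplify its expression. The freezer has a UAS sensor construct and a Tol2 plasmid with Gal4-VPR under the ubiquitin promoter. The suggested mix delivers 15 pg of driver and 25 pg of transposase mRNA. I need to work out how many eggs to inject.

Before counting eggs, I have to ask whether larvae can live with this driver. Ubiquitous Gal4-VPR delivered this way can be expected to kill nearly all of them by day five, however good the early fluorescence looks. Most embryos tolerate QF-VPR. Since both carry VPR, the difference points to Gal4's DNA-binding domain, though the mechanism is unknown. More eggs will not fix that, so I will change the constructs.

First, I will switch to QF-VPR and move the sensor behind QUAS. QF-VPR lacks the middle domain largely responsible for the original QF's toxicity.

Second, because QF-VPR is itself harmful at high doses and thresholds need measuring locally, I will pilot 1, 3, 7.5 and 15 pg. Each condition gets about 100 embryos across three clutches, scored as normal, deformed or dead through day five. Transposase stays in the mix, since brief, sparse expression without it could make a harmful driver look safe.

Third, I will inject transposase alone, and a frameshifted driver with transposase. If both are harmless, losses with the intact driver point to expressed protein. I will hold the sensor dose constant across driver groups.

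Fourth, I will divide 60 by the fraction of injected embryos that end up healthy and fluorescent. If that were a quarter, I would need 240 and inject about 300. A fraction near zero would mean redesigning, because the rare survivors probably express little driver.

Fifth, I will confirm that the sensor is bright enough and responds to glucose. A living larva is not necessarily a useful one.

Finally, if we want a stable line, I will use a heat-shock promoter, starting with one-hour shocks at 37°C from day two, and recheck the sensor in the offspring. Even with QF-VPR, ubiquitous founders are hard to obtain and may express too weakly.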